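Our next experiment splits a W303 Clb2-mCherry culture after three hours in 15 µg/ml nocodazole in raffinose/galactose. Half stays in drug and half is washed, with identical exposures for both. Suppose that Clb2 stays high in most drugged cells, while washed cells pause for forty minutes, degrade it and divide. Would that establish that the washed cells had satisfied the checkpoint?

Bleaching wouldn't explain the drop, since both halves get the same light.

However, your control shows how well a restraint holds at full strength, and you are applying that to a period when it is waning. Partial relief can make escape easier, so removing an obstacle may encourage both proper and premature release.

In drug, many kinetochores signal together. After washing, their number falls over as much as an hour, and random fluctuations can probably activate APC/C before it reaches zero. The drugged half could thus understate slippage in the washed half, and you would credit every exit to reattachment.

So no: slippage is common after washout, and may even be promoted by it. In these conditions, somewhat over half of the cells that destroy all their Clb2 start with Mad2 on kinetochores. Neither the pause nor division rules that out. Record Mad2-GFP in the same cells from G1, and score slippage wherever localization at degradation onset exceeds 1.1 times the G1 peak. If you can only image Clb2, report "onset of Clb2 degradation (APC/C activation)", adding that attachment is unknown and slippage may predominate.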